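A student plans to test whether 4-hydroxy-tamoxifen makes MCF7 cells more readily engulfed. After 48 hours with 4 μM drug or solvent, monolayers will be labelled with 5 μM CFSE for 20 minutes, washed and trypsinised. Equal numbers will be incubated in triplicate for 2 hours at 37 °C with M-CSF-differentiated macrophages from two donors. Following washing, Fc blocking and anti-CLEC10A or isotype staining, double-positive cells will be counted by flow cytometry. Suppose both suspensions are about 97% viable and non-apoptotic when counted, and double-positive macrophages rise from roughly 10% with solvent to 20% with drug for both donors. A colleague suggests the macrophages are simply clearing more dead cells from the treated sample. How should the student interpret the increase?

Let's start with what the colleague's explanation needs. Macrophages do clear dead cells readily, and 4-hydroxy-tamoxifen can kill MCF7 cells, so it is a fair thought. But the treated sample must supply more corpses, and we have about 3% dead or apoptotic cells in each suspension, added in equal numbers. Cells that died and detached during treatment were largely washed away. The remaining corpses could contribute to the baseline in both arms. At one target per macrophage, for illustration, an extra ten percentage points would need roughly an extra tenth of the targets to be dead and all eaten. Even at several targets per macrophage, we would need a difference of a few points, which the counts don't show.

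Could treated cells die during the incubation instead? We would need a selective burst of death within two hours, early enough for uptake, in cells that were non-apoptotic after 48 hours of drug and trypsinisation. That is possible but unlikely. Holding targets alone for those two hours and restaining would check it easily.

Then we ask what a double-positive event is. A macrophage with a tumour cell stuck to its outside also carries both colours. To explain the whole increase, treatment would have to add that many conjugates that survive washing and staining without being engulfed. Washing and singlet gating should reduce these, although some may remain. Imaging, or an EpCAM stain to flag external targets, would establish the internalised share.

So we should read the result as a roughly twofold increase in macrophage capture of treated cells in both donors, most likely reflecting greater engulfment of cells that were viable when added. Unequal dead-cell content doesn't explain it. A drug-induced change in the target cells, plausibly at their surface, is the reasonable interpretation, though this assay doesn't identify which change is responsible.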